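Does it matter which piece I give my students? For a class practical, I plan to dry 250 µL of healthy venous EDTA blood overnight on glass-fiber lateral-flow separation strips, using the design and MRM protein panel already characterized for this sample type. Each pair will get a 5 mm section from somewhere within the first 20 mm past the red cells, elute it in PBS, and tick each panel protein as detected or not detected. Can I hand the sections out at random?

Yes, hand them out at random. Your students are recording only whether each protein is detected, and on this device with healthy venous blood, the same panel proteins are detectable throughout that 20 mm.

Position becomes a problem when people compare amounts. The section touching the red cells yields nearly twice as much protein per area as the remaining 15 mm, and there is a gentler decline along the rest. Someone quantifying proteins would therefore take a fixed piece from about 5 to 20 mm and normalize to total protein.

Your worksheet makes no such comparison. A pair with the nearest section will probably see taller peaks than a pair with the farthest, but both will tick the same boxes. That holds whatever produces the extra recovery near the red cells. Throwing away the first section would cost you a quarter of your usable pieces, and a total protein assay would add work without changing a yes or a no.

Use all four sections from each strip, elute them as planned, and have the class score the peaks by your usual detection criteria.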